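Acid hydrolysis serves to measure the sugars in cellulose. Coarse, clumped powders can remain partly undissolved after the customary hour of swelling, probably because acid seeps in slowly, and glucose reads low. Milling and longer swelling improve recovery.

Dye tracing in algae adds a complication. Two dyes supplied together can turn up in different vesicles, probably because the cell wall holds one back longer. Both methods depend on entry, which varies with the material and the reagent.

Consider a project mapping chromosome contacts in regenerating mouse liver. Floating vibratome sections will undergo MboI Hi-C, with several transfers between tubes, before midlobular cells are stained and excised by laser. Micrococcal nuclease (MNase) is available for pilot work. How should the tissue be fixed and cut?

This reaction also takes place inside a solid, where anything unreached appears unreactive. A sturdy, thick section resembles the coarse powder, and would under-report contacts. The enzymes resemble the two dyes: MNase digests thick liver sections that MboI cuts poorly, possibly because the larger enzyme is held back. An MNase pilot would thus approve an unsuitable thickness.

Milling would destroy the anatomy, so the tissue is instead cut at 8–10 µm, and fixation supplies its strength. Fix small blocks in 1% paraformaldehyde for 4 h at 17°C. Section, lyse, and treat with 1.2% SDS for 1 h at 65°C, then 1% Triton X-100 for 15 min at 37°C. Digest overnight with MboI, and confirm on a gel that the DNA has shortened.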